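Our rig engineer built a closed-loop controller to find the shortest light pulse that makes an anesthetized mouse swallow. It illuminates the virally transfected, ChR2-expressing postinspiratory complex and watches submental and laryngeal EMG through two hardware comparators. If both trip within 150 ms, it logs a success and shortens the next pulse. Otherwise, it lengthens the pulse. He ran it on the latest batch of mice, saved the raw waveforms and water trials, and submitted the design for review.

The comparators discard the information that identifies a swallow. In a mouse with few, unevenly distributed ChR2 neurons, light can activate both muscle groups without producing the normal sequence. The controller could therefore settle on a convincing threshold in an animal that never swallowed to light.

Replay the waveforms and calculate a signed delay, laryngeal peak minus submental peak. Use the controller's varied pulses to regress burst width on pulse width for each mouse and pattern, adding a fixed 40 to 200 ms series in future sessions.

Success should require a positive delay and activity that outlives short pulses, with a near-zero slope confirmed offline. Add an "atypical mixed" output for clear dual bursts with negative delay that end within the pulse and widen as it widens. Log it separately from predominantly laryngeal activity and silence, and send unclear events for manual inspection. Verify that water swallows still register.

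The connection with poor expression remains provisional, so compare flagged mice against blinded counts from both sides and report them separately.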